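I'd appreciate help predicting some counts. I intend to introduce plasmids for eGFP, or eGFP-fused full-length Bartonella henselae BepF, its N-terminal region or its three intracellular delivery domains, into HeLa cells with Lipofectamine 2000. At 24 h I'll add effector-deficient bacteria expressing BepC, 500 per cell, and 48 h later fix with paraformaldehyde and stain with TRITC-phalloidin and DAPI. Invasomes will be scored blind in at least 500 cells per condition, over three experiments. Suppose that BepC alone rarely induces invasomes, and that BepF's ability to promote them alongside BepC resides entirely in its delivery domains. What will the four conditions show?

On your assumptions, a cell needs both bacterially delivered BepC and BepF's delivery domains to form invasomes efficiently. Making BepF inside the cell bypasses secretion, so the constructs don't need to be translocatable.

One concern is that a truncated fusion could be unstable and look inactive. However, the N-terminal fragment should be inactive anyway, and the delivery-domain fusion would have to be largely lost to erase its effect. That seems unlikely for a fragment containing whole domains. An anti-GFP blot would confirm that the negative fragment was intact.

Transient transfection also leaves some cells without protein, particularly by 72 hours. If roughly half express, counting every cell would roughly halve the increase, but that should still stand out against a rare background. Scoring GFP-positive cells avoids this dilution.

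I expect two low counts and two high ones. Both eGFP alone and the N-terminal fusion should give few invasomes, near the BepC-only background. Full-length BepF and the three delivery domains should each give a clear increase, to broadly similar levels, with bacterial aggregates enclosed by F-actin. The exact percentages will depend on expression and infection efficiency.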